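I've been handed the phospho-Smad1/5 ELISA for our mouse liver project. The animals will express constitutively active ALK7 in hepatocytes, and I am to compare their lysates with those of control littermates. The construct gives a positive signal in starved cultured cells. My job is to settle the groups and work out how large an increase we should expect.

Each well will sum ALK7's direct output and whatever native BMP signal survives. Liver has plenty to lose, whereas starved cultures have little. Excess ALK7 could occupy ACVR2A, which BMP receptors also need, while its preferred substrates, Smad2/3, keep direct output low. I should therefore predict both contributions separately and allow for readings below control. I'll add ALK7 plus ACVR2A, and ACVR2A alone. Recovery beyond any effect of ACVR2A alone would support sequestration. That mechanism is unproven here, though, and extra partner might just strengthen ALK7.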